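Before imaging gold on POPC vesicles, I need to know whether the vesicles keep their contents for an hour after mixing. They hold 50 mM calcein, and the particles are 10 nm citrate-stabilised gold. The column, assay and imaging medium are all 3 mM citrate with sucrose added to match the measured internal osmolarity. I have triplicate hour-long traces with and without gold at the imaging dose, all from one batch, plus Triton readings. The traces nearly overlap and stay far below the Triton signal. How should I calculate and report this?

The ordinary comparison with your blank is the right analysis. Attributing leakage to gold becomes difficult when NaCl balances the calcein, because gold and salt together can release dye when neither does separately. Your vesicles are in sucrose and dilute citrate throughout, including during imaging, so that problem does not arise and you need no second medium.

1. Align the traces at the moment of addition. Correct for any differences in dilution, including the volume of Triton.
2. Confirm that each Triton reading has reached a stable plateau. The large rise on lysis shows that the vesicles held dye and that release would have been visible.
3. Inspect the gold-free traces for drift, since they show how well the vesicles retain dye unaided. Average them at each time point to obtain Fblank.
4. Check for quenching by reading dilute free calcein with and without your dose of gold. The effect may be negligible, but correct the readings if you find one.
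5. For each trace with gold, calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). Here F is its fluorescence at that time and FTriton is its fluorescence after lysis.
6. Plot the mean and spread against time, and quote the value at one hour. Keep any small negative values, as these are expected from noise around zero.

If the result lies within the scatter of the blanks, report that the gold caused no detectable calcein release over one hour in citrate-buffered sucrose. State the particle size, particle-to-lipid ratio, pH, temperature and osmolarity, and say that the replicates came from one vesicle preparation.

You can then go ahead with imaging. Particles of this size can cluster on a membrane and even become wrapped in tubes without letting dye out, so seeing bound gold or bent membranes would be consistent with your traces.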